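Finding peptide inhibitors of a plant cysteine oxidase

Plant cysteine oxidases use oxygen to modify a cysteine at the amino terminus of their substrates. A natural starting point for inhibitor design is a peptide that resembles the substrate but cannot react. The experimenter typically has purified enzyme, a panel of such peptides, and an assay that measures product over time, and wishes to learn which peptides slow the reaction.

Most people would first incubate enzyme with each candidate, to allow for slow binding, and then add substrate. With Arabidopsis PCO4, this can give the opposite of the right answer. A few minutes with an unreactive mimic can make the enzyme several times faster, enough for an inhibitor to score as an activator. The mimic is thought to induce a more active conformation that survives its displacement by substrate. An equally aged vehicle control has seen no mimic and offers no correction.

The screen should therefore deliver candidate and substrate together, with preincubation examined separately.

1. Make two double-strength solutions, one of enzyme, Fe(II) and ascorbate, and one of substrate and TCEP.
2. Add candidate to the substrate solution for the primary screen. In parallel wells, add it to the enzyme solution instead. Provide vehicle and unrelated-peptide controls for both.
3. After six minutes at 25 °C, mix equal volumes. Aim for final concentrations of 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8.
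4. Stop samples with formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, and select each condition's linear range individually.
5. Calculate R = candidate rate / vehicle rate within each order.
6. Accept inhibitors when simultaneous addition gives R below one by more than control scatter, and confirm with a dose-response in that order.

If preincubation raises R, suspect priming, and if it lowers R, suspect slow inhibition. Weigh any enhancement against the unrelated peptide, and compare absolute rates with freshly diluted enzyme to distinguish activation from protection during the wait. Some enhancement can survive simultaneous addition, so R near one does not rule out binding.

The evidence is limited to one enzyme and mimics of one substrate. For a related oxidase, try both orders on a few candidates. Preincubation is acceptable if they agree.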